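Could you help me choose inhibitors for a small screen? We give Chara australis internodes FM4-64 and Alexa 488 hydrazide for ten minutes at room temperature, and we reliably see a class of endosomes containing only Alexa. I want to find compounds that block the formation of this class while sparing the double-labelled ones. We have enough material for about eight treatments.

Alexa-only endosomes can arise when dyes cross the wall at different speeds and vesicles bud before both are plentiful at the membrane. Your screen might therefore target a staining effect. Before buying compounds, chill some cells, apply both dyes together for 45 minutes on ice, wash cold, and chase for 40 minutes at room temperature. Endocytosis then waits until both have penetrated. This explanation is still tentative, so run your usual pulse alongside with the same chase. Screen only if the class survives progressively longer cold loading and a check of FM4-64 detection limits.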